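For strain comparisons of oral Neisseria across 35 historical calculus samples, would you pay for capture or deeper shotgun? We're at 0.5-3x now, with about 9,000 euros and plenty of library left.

I'd buy capture, provided that 0.5-3x is a small fraction of your reads and the libraries are complex. Strain comparisons need roughly 10x or more, especially as several Neisseria species often share a mouth.

Design baits from a diverse oral Neisseria pangenome, including metagenome-assembled genomes, masking rRNA and repeats. Get a quote first, then pilot six to eight libraries with one round at about 60°C, reserving a third of the budget for sequencing. Map competitively, including Kingella and Eikenella, and compare strains within each species. Recheck samples with excess SNPs, since a species missing from your references maps to its nearest relative and can pass for a divergent strain.

Before ordering, run preseq on the mapped reads before deduplication, since leftover volume doesn't guarantee unique molecules. Shotgun wins if reaching 10x would take under about 200 million reads per sample, or if you want novel genes. If capture quotes are too high, deepen your best 12 to 15 libraries.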